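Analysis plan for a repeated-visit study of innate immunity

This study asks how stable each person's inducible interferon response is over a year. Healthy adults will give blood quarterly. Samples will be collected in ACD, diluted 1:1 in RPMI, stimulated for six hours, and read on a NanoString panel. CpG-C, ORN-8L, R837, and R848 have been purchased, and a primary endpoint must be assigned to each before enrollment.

Assign the interferon endpoint to R837 and R848, and an IL-1/NF-κB endpoint to CpG-C and ORN-8L. The two small molecules induce interferon genes in this matrix, with R848 also causing inflammation. The two oligonucleotides are expected to give inflammation with little or no interferon. Endpoints borrowed from receptor biology or isolated mononuclear cells (PBMCs) could therefore leave us tracking background noise for a year.

At every visit, normalized counts will be divided by those from the participant's unstimulated well. The interferon score is the percentage of IFIT1, ISG15, MX1, and RSAD2 with ratios of at least two. The inflammatory score applies that rule to IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA. R848 doubles as the production control, and recombinant IFN-α will control for responsiveness.

Because the evidence is sparse and inconsistent between laboratories, endpoints will be locked only after endotoxin-tested oligonucleotides have been titrated in paired blood and PBMCs. Any analysis of TLR9-driven interferon will use PBMCs unless that pilot demonstrates the response in blood.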